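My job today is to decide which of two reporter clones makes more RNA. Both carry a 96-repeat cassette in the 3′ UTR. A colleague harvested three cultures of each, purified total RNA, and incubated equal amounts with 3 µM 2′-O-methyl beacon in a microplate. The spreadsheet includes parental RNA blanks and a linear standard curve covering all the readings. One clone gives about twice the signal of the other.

Micromolar loading would worry me if this probe had gone into growing cells, where binding to the repeats can push up the target's mRNA and protein, more in some lines than others. But it was added to purified RNA. Nothing in those wells is transcribing, and the cultures were never exposed, so the beacon cannot have altered their expression.

I'll subtract the blanks, convert readings with the standard curve, and compare the clones across replicates. If the difference holds, I'll report that the brighter clone has more reporter transcript per microgram of RNA.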